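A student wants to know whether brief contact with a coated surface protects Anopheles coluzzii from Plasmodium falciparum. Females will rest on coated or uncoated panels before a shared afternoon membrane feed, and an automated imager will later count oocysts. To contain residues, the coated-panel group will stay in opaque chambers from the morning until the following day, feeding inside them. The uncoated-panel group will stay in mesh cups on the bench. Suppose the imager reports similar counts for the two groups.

Question 1. Can the student conclude that the coating is inactive?

No. Coating is confounded with housing. When A. coluzzii are enclosed in the dark before, during and after this kind of feed, more become infected and they bear more oocysts than under standard lighting. Enclosing only the treated females could therefore cancel out real protection. Automated counting cannot help, because the difference is in the mosquitoes themselves.

Question 2. Would confirming equal feeding times and similar blood meals repair the comparison?

It would not. The enclosure effect occurs when feeding times match and no difference in meal size can be detected. Neither check shows that the groups were equally likely to become infected.

Question 3. How should the experiment be arranged?

Since the treated females need chambers, put the controls in clean chambers of the same kind. Match lighting and time inside before, during and after the meal, because it is unknown which stage counts. Place both groups on every shelf used, feed them from one culture, and judge the coating by the proportion infected and the oocyst counts within each matched feed.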